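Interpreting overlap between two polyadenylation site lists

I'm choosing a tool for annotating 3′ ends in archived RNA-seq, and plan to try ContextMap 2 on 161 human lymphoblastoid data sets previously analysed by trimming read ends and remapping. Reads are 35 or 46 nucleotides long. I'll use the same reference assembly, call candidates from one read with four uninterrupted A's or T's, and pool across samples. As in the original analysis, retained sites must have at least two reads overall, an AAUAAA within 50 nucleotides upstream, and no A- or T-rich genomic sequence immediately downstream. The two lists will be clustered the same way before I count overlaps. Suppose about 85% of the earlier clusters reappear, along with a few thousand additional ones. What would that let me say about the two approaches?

The main thing I would weigh is whether the extra clusters are mostly false positives. Four A's or T's on a short read is weak evidence, and pooling 161 data sets gives sequencing errors and misalignments many chances to recur. However, that threshold only nominates candidates. Retained sites face the same read support, signal and internal priming filters as the earlier list.

A chance AAUAAA occurs in roughly 1% of 50-nucleotide windows, or several percent in AT-rich sequence. Explaining a few thousand additions that way would take something like 50,000 to several hundred thousand spurious loci passing the other filters. Some will get through, and sites unique to either list will probably be less reliable than shared ones, but nothing here suggests that ContextMap 2 would produce that much more noise than trimming and remapping. It also has a plausible way to gain real sites, since context can help place short fragments that are ambiguous alone. You can check this cheaply: genuine additions should have AAUAAA concentrated about 10 to 30 nucleotides upstream, whereas chance matches should spread across the window.

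You could say that ContextMap 2 recovers most of the earlier clusters and finds a few thousand further candidates under the same retention criteria, making it a reasonable choice for these archives. The missing 15% probably lie largely near the two-read threshold, where small mapping differences decide inclusion. Because both methods use the same reads, the 85% measures agreement, and ranking their accuracy would need independent 3′-end data.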